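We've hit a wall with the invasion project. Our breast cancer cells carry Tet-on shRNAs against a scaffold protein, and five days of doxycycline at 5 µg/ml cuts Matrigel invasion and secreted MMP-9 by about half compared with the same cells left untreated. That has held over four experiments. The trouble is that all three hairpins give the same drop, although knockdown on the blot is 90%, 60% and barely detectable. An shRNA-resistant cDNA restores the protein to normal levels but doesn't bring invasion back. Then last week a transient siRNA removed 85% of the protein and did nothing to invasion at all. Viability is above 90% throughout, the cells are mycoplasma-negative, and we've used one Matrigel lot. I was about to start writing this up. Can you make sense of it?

The doxycycline is very probably causing this. It inhibits MMPs, lowers MMP-9 expression and impairs mitochondrial translation, and 5 µg/ml can affect cells without killing them. That explains the identical hairpins, failed rescue and negative siRNA, so hold off writing.

- To confirm it, treat parental cells and a non-targeting Tet-on line with and without your usual dox course, then measure invasion and MMP-9. A drop in both implicates dox. A drop only in the control line points to the less likely cause, the transactivator or hairpin expression itself.
- Count cells in parallel and normalise MMP-9 to cell number, since slower growth can lower both readouts despite good viability.
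- Titrate dox from 10 to 500 ng/ml with your best hairpin, in tetracycline-free serum, refreshing every 48 hours. Choose the lowest dose that gives good knockdown and leaves control invasion alone, then compare hairpin, non-targeting and rescue lines, all on dox.
- If no dose is clean, use constitutive shRNA, CRISPRi or knockout pools.

Be prepared for the scaffold to be dispensable in this assay, as your siRNA suggests. A knockout would settle whether the remaining 15% of the protein was enough to sustain invasion.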